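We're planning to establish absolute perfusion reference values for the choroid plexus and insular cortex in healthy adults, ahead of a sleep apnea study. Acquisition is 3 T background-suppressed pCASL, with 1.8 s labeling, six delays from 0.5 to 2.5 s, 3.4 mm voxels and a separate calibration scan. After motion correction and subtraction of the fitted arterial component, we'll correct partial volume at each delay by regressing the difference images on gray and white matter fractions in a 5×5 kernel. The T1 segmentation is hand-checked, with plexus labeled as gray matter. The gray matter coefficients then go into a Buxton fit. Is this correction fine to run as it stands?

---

Regressing on gray and white matter fractions assumes that each tissue has a uniform signal across the kernel and that whatever is left, namely CSF, contributes no difference signal. Motion, arterial signal and segmentation errors are already reasonably addressed, so those two assumptions are where I should look.

Zero signal in CSF sounds safe because CSF is not perfused. But ASL labels water, and water crosses from blood into CSF, certainly at the plexus and plausibly around pial vessels too. Once there, the label decays with a T1 of roughly four seconds, much more slowly than in tissue. With 1.8 s labeling and delays reaching 2.5 s, even modest exchange could leave measurable signal. Background suppression would not remove it, and neither would subtracting an early arterial component.

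Would that matter here? The plexus sits in ventricular fluid and the insula borders the Sylvian fissure, so many 3.4 mm voxels will contain substantial CSF. With no term of its own, that signal would be assigned largely to gray matter. I would expect inflated coefficients, especially at late delays, distorting both flow and transit time in the Buxton fit. For absolute reference values, that bias does not cancel.

Uniformity is also doubtful. The kernel spans 17 mm, so plexus labeled as gray matter can share a coefficient with thalamus or hippocampus despite having different flow and kinetics. That seems a smaller problem for the insula, whose neighbors are more alike.

I would not run the correction unchanged. I am fairly confident of the risk, particularly for the plexus, though unsure of its size. I would add the CSF fraction as a regressor at every delay, leaving its signal free rather than fixed at zero, and give the plexus its own tissue class. The resulting plexus and cortical coefficients can then go into the Buxton fit.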